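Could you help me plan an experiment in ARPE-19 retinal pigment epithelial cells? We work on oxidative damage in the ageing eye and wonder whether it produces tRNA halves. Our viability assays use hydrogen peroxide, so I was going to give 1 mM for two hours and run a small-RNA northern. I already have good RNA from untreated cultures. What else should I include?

Halves appear when angiogenin and related RNases escape the inhibitor RNH1, and they accumulate further when oxidation disables the RTCB ligase. In U2OS cells, peroxide affects only the ligase, so your blot could be blank despite real oxidation. Arsenite causes only RNase escape, and the antioxidant N-acetylcysteine (NAC) does not stop it. Menadione triggers both events, and NAC abolishes its effect.

1. Start from the U2OS condition of 100 µM menadione for 2 hours. Findings from other labs are mixed, so test doses and times on either side in your line.
2. Include vehicle, 5 mM NAC alone, and NAC with menadione.
3. Hybridize for the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met, then for precursor tRNA-Tyr fragments, which signal RTCB inhibition.
4. Read the signals together. Precursor fragments alone suggest that the RNases are still restrained. Weak halves alone suggest that the ligase still works.
5. Choose a condition that gives both signals and whose halves vanish with NAC. Verify that protection with a non-thiol antioxidant, because NAC can consume menadione directly.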